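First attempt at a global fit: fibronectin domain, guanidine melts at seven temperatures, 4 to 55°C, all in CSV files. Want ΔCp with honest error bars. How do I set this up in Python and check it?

Fit all the raw signals at once to a two-state model using lmfit, and get the error bars by profiling ΔCp. Load the files with pandas into one table of curve ID, temperature in kelvin, guanidine concentration and signal, without normalizing.

For stability in water, use dG0 = dH - T*dS + dCp*(T - T0 - T*np.log(T/T0)), with T0 = 298.15. Then dG = dG0 - (m0 + m1*(T - T0))*D, where D is denaturant molarity, and the unfolded fraction is scipy.special.expit(-dG/(R*T)), with R = 0.001987 kcal/mol/K. The signal is the population-weighted sum of linear folded and unfolded baselines. Share the five thermodynamic parameters, give each curve its own baselines, and divide its residuals by its noise.

Fit each melt separately first to get starting values and noise estimates, and plot ΔG and m against temperature. For a domain of about 90 residues, start ΔCp near 1 kcal/mol/K. If the hottest curves lack a folded baseline, share that slope across temperatures.

Use lmfit.conf_interval for the 95% profile interval. This assumes independent noise, whereas stock and temperature errors shift whole curves, so also refit leaving out each temperature in turn. Calculate the jackknife standard error, which is about 2.3 times the sample standard deviation of those seven estimates, multiply by 2.8 for a rough 95% half-width, and report the wider interval.

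To check the fit, look for runs in each curve's residuals and overlay the global stability curve on the individual ΔG values. Apparent ΔG occasionally plateaus in the cold, biasing ΔCp low, so compare the coldest one or two points with a fit that omits them. Keep them unless they deviate beyond measurement and prediction error, and report any exclusion. Simulate a few hundred datasets with known ΔCp to confirm that your code recovers it. Also refit with m1 fixed at zero, since it trades off against ΔCp, and report any substantial shift.

If the interval stays wide, a reversible thermal melt or DSC run will help most, because many fibronectin domains melt well above 55°C. Should that disagree with your extrapolation, suspect guanidine's salt effect and compare with urea.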